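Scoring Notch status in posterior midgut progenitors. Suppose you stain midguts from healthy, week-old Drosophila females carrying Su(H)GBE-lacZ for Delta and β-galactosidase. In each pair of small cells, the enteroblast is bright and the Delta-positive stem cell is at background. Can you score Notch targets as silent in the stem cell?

The score rests on Su(H)GBE-lacZ alone, and that reporter misses the weak, Notch-dependent target expression these stem cells have. Repeat the stain with E(spl)mβ-lacZ, which gives bright enteroblasts and much fainter stem cells. Identify stem cells by Delta, include some with no bright neighbour, and compare reporter-free guts at identical settings. Then confirm that Notch RNAi removes the faint signal, since anything surviving effective knockdown cannot be read as Notch activity. If it disappears, score the cells as showing Notch-dependent expression, without inferring how strong or recent the signalling was.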